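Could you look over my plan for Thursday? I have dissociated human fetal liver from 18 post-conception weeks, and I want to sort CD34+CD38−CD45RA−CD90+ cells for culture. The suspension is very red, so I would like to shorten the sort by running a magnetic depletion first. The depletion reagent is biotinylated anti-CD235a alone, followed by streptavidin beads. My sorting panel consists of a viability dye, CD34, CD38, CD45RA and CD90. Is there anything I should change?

Your plan is sound. Depletion becomes risky in liver of this age when the reagent includes CD66c or CD33, because both are broadly expressed on fetal CD34+ cells and may pull stem cells onto the column. Your only depleting antibody is against CD235a, an erythroid marker, and neither CD66c nor CD33 appears in your sorting panel. You therefore have no reason to spend tissue mapping them.

1. Filter the suspension, count viable cells and save a small aliquot of the input.
2. Add antibody and beads at the manufacturer's recommended amounts. Include the erythroid cells when you work out the load, since they will take up most of the column's capacity.
3. Collect the flow-through and washes, and keep them cold.
4. Block Fc receptors and stain with your panel, using fluorescence-minus-one controls to help place the gates.
5. Sort live CD34+CD38−CD45RA−CD90+ singlets into culture medium.

Compare CD34+ counts before and after the column as your routine recovery check, and go ahead on Thursday.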